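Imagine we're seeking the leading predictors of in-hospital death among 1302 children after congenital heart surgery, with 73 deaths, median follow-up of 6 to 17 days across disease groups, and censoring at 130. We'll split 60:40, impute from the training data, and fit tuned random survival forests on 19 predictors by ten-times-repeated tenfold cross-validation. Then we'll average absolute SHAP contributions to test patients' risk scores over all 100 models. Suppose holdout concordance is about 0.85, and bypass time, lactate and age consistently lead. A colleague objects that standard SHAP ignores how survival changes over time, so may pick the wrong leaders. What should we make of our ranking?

Let's trace what each step does to these data. The forest turns each child's cumulative hazard curve into one risk score, and SHAP apportions that score among the predictors. Censoring has already been handled in fitting, so SHAP is explaining an ordinary numerical output.

We do lose timing. For that to change the leaders, another predictor would need a large effect that reverses over time or occupies a window the score barely weights. With stays mostly lasting days to weeks, and bypass time, lactate and age all plausibly marking sustained risk, that seems unlikely. Time-resolved SHAP might show lactate mattering most early, but would probably retain the same leading group.

What else does our handling do? Training-only imputation keeps the holdout clean. Averaging 100 models smooths fitting noise, but they all reuse about 44 training deaths, with about 29 left for testing. Correlated predictors also share credit, so close neighbours could swap places.

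We can keep the ranking and report bypass time, lactate and age as the leading predictors of overall in-hospital mortality risk in a model with concordance around 0.85. Their exact order is less certain, and they aren't established causes. Our colleague's approach would add when each matters, but the objection doesn't undermine this result.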